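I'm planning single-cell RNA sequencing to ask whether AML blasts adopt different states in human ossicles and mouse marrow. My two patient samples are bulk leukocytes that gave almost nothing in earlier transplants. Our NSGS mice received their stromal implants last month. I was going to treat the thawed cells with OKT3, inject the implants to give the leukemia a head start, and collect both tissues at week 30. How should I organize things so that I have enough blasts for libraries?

Bulk AML leukocytes include T cells, and how well OKT3 restrains them can depend on where you inject. A brief treatment that suffices intravenously can fail inside an implant. With slow samples like yours, graft-versus-host disease could then force euthanasia before there are blasts to sequence. The head start is also doubtful, because AML from the bloodstream populates ossicles about as well, even in unirradiated mice. I would inject intravenously.

Start when the implants are 4–8 weeks old. Incubate your cells for 15–30 minutes with 1 µg OKT3 per million, skip the wash, and give each mouse 0.4–1.0 million cells by tail vein. Inject some implant-free mice too, so you can tell what the human niche adds.

Weigh and examine the animals regularly. Roughly every month, run blood for human CD45, CD3, CD33, CD34 and CD14. Keep two scores. Human CD45-positive cells with CD33, CD34 or CD14 reaching 1% indicate engraftment. Those with CD3 reaching 1% indicate T-cell expansion and call for more frequent welfare checks.

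Harvest around week 30 unless a humane endpoint comes first. Don't discard mice with clean blood, as a small graft may sit almost entirely in the implants. Keep each ossicle and the mouse marrow separate, sort blasts, and confirm the patient's mutations. Compare variant allele frequencies with the input and across mice, so that you don't mistake clonal selection for a change of state. Book libraries only after counting blasts, since marrow may yield too few and either sample could fail altogether.

Should you need to inject the implants, physically deplete T cells or purify the blasts first.

The evidence here is slim, and other groups report mixed outcomes. Check CD3 levels and implant colonization in a small run with your own samples. Borrowing a vigorous AML for that run could hide the T-cell problem.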